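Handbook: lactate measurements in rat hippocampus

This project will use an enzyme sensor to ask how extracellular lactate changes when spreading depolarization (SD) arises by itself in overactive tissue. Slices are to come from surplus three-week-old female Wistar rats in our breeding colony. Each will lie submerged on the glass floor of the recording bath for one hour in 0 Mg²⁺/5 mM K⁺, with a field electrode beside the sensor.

Rat tissue on a glass floor should give you pause, because species and chamber largely determine whether SD occurs. Young C57BL/6 mouse slices develop it within the hour about eight times in ten when solution passes over both faces, but about twice in ten when it passes only over the top. Young male Sprague–Dawley slices mostly give seizure-like events, with little or no SD, even with both faces perfused. Rates for females, Wistars and rats with one-sided flow have yet to be pinned down, so test the colony first.

1. **Prepare about six rat slices and six from C57BL/6 mice of the same age.** Cut horizontally at 350 μm, since the expected rates apply to that preparation. Draw on several animals so that one poor dissection cannot decide the matter. Don't count on youth to help: the species gap seems to persist at three weeks, if only on anecdotal evidence.
2. **Borrow a dual-flow chamber and interleave the species.** The mice are your positive control, and interleaving spreads any drift across both groups.
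3. **Run 0 Mg²⁺/5 mM K⁺ at 5–7 mL/min and 32°C.** Other conditions may change the yield.
4. **Record DC potentials in CA3 for the whole hour.** SD usually comes once, averaging half an hour in but unpredictably, and AC coupling filters out its slow shift.
5. **Score the two event types separately.** SD is a slowly recovering negative deflection of a few millivolts, whereas seizure-like events are runs of bursts with little baseline movement.
6. **Troubleshoot if neither species gives SD.** Mice should, so inspect flow, viability and DC recording.
7. **Choose the preparation.** If rats give SD, keep them and plan around their rate. If only mice do, rats remain reasonable for a project on seizure-like events. Where rat SD is indispensable, try focal potassium if triggering is acceptable, or a true interface chamber, where spontaneous events may be scarce and informal experience suggests they can take two hours. This project needs unprovoked SD in a submerged slice, so in that case move to mice with dual flow.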